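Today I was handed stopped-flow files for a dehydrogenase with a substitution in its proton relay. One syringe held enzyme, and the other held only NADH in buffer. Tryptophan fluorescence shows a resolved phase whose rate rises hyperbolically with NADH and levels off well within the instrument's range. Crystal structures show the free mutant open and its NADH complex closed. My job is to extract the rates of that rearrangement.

A rate plateau reflects first-order steps, whichever ones they happen to be. When a trapping ligand pulls an enzyme shut, slow deprotonation after it binds can pass for closure in a relay mutant, and I would then compare different traps. These syringes held only enzyme and NADH, so there is no trap chemistry to confuse me. I'll use the ordinary fit for rapid binding followed by isomerization, k_obs = k_open + k_close[NADH]/(K_d + [NADH]). The intercept estimates reopening, if it is well determined, and the plateau gives the sum of both constants.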